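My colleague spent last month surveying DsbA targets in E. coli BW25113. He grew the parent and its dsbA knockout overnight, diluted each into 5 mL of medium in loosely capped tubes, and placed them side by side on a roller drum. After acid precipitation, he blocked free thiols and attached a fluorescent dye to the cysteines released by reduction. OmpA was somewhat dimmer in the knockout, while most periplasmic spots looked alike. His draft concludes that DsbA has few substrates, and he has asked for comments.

Loose caps on a roller drum mean that both cultures were well aerated. Under those conditions, some DsbA substrates become oxidized even in the knockout. For a stable protein, the reduced fraction is roughly the oxidation half-time divided by the sum of that half-time and the doubling time. Oxidation taking a few minutes, in cells doubling hourly, leaves less than a tenth reduced. Similar spots therefore cannot support his conclusion.

He should repeat the experiment with both strains thinly inoculated into brim-full, tightly closed screw-cap tubes, keeping a roller pair for comparison. Spare tubes will show when to harvest, at OD600 0.4 or before growth stalls. On opening, 1.8 mL should go straight into 200 µL of ice-cold 100% (w/v) TCA for at least 20 minutes on ice.

After normalizing dye and stain to unaffected cytoplasmic spots, he should seek reproducible drops of at least 1.5-fold in dye per protein, comparing strains within each condition. Support for this approach is modest, so he should verify that knockout OmpA dims much further when sealed. Any new candidates should be described as dependent under oxygen limitation.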